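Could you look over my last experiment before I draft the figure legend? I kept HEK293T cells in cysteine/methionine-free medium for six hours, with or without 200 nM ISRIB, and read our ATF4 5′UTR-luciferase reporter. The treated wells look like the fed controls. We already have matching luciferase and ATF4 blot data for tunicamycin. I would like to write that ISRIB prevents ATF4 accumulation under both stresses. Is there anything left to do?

Run an ATF4 blot under starvation before writing that. Starvation induces the reporter weakly, and ISRIB can flatten it while only partly lowering endogenous protein, even when the assays agree under tunicamycin.

Harvest fed (U), starved (S), and starved plus ISRIB (I) cells for both assays at six hours, keeping ISRIB-only and tunicamycin controls. Compute (S − I)/(S − U) separately for light and band intensity, provided S − U clearly exceeds noise. The size of the gap is not established, so report both fractions and let the blot decide your legend.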